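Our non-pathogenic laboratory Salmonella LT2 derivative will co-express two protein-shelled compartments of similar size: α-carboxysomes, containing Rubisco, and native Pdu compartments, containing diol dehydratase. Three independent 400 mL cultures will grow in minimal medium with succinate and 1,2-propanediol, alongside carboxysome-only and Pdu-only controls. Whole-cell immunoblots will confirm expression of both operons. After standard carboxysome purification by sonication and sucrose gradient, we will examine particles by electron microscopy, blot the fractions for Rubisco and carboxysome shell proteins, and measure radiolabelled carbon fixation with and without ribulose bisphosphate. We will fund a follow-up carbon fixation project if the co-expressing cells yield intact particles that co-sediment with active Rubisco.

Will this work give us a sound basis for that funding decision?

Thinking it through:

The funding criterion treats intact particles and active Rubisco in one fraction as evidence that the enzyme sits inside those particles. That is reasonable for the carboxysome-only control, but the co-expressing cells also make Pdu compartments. Does their fate affect this decision? If they are lost during purification, nothing required is lost, because the follow-up concerns carbon fixation and the procedure is the one meant for carboxysomes. If they tend to survive it, the Pdu-only preparation should show particles at the relevant depth. Similar diameter does not settle which happens, since stability in the buffer and resistance to sonication also count.

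Could related shell proteins mix between the two systems? They might, but an intact particle carrying active Rubisco would qualify even with some borrowed subunits. Seriously failed assembly should show up as malformed particles, or as Rubisco and shell signals displaced from their position in the carboxysome-only gradient. Soluble enzyme will stay near the top, and dependence on ribulose bisphosphate identifies the fixation as Rubisco's. The planned measurements therefore address each part of the funding rule.

I would proceed with the work as written, and fund the follow-up if intact particles and activity reproducibly sediment together. I am reasonably sure it will answer that question.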